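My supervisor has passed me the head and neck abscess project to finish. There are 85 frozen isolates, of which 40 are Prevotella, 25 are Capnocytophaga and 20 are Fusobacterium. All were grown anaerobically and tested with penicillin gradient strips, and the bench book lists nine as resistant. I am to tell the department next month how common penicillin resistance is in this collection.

The usual course would be to confirm those nine, divide by 85 and attach a confidence interval. That leaves the likeliest error untouched. Strips tend to give low penicillin minimum inhibitory concentrations (MICs) in such organisms, so resistant isolates may be sitting among my other 76. An interval only describes sampling error.

I could be missing something like half the resistance. The evidence for that size is slim, and it may vary by genus, so I need my own measurement.

1. Above all, I will retest the 76 by reference agar dilution, running the nine alongside. If supplies are short, I will choose a random sample of the 76.
2. I will pour Brucella agar with 5% sheep blood, hemin and vitamin K, containing doubling penicillin dilutions across the breakpoint. Each spot gets about 100,000 colony-forming units, and reference strains go in every run. I will read at 48 hours of anaerobic incubation, waiting longer only if drug-free controls grow poorly.
3. Using one breakpoint for both methods, I will check that at least 90% of MICs agree within one doubling dilution and at least 90% of categories match. I will note which disagreements merely straddle the breakpoint.
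4. I will divide false-susceptible results by reference-resistant isolates to get the very major error rate, which should be at most 3%. Dividing by 85 would flatter the strips.
5. I will present the agar dilution rate. If I sampled, that is estimated by p + (1 − p)q, with p the confirmed strip-resistant count over 85 and q the resistant share of retested strip-susceptible isolates.

Should agar dilution fall through, a nitrocefin beta-lactamase test is a reasonable cross-check, though a negative cannot exclude resistance. My slide would then show nine of 85 by strip, with its interval, and say that susceptible results were unconfirmed and resistance may be substantially more frequent.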